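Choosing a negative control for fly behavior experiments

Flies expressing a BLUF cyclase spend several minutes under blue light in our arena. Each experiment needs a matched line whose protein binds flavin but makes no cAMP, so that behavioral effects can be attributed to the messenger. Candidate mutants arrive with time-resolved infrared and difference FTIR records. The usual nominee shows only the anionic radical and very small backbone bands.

1. Treat the nominee as untested, because an active control could mask a real behavioral effect. Conversion too rare to see per flash can accumulate in the arena, and FTIR subtraction hides protein that is already on.
2. Check its absorption during prolonged illumination. A slight red shift warns of activity, although this sign is not well established.
3. Above all, measure cAMP production beside wild type at several ATP concentrations, in darkness and under continuous arena-strength light. Efficiency may be almost normal.
4. Make the line only if both rates are negligible.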